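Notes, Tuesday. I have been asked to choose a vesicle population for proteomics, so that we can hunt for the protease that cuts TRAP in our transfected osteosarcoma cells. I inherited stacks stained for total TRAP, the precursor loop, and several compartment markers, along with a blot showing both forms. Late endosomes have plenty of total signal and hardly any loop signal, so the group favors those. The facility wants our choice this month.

Vesicles can be total-positive and loop-negative even in cells with no cleaved TRAP on a blot. Our endosomes might therefore hold precursor with a covered loop, and I could spend the proteomics budget on the wrong compartment.

Before choosing, I need a line with precursor alone on a reducing blot. I'll try the mock transfectants, since I can't trust an inhibitor to abolish cleavage. I'll stain and image both lines identically, using at least three independent cultures. For each antibody, I'll compare 3D Pearson correlation with the endosome marker and cytoplasmic variation (100 × SD / mean, summed stacks, nuclei excluded).

If the antibodies disagree in the control too, or I find no control, the isoform stays unassigned and these images cannot choose our fraction. If they disagree only in cleaving cells, endosomes become a better candidate. Either way, I'll blot isolated fractions before booking.

Masking itself is unproven, so I also want knockout staining and a check that both antibodies recognize endogenous and introduced TRAP.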